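Calcein violet and Sytox green are meant to tell live tuberculosis bacteria from dead ones in a cytometer. I'd have thought that killing everything with formaldehyde afterwards would scramble the distinction, but I read that both stains hold, and healthy cultures still score almost wholly live.

My other reading concerns sequencing those bacteria. Alkaline extraction unzips DNA, while the library enzyme needs double strands, yet some such extracts work well once cleaned. Neither survival is explained. What they share is that damage to a sample is a poor guide to what remains detectable.

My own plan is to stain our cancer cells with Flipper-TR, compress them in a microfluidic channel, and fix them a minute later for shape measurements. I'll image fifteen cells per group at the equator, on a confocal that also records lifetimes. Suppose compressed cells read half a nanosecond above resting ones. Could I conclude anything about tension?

My reflex is to disbelieve a reading because of what the sample has been through. But the probe goes in during life, like the calcein, and my objection that lipids stay mobile is as theoretical as the objection to alkali. I could be throwing away a real response.

Flipper-TR differences can in fact survive paraformaldehyde, with stretched cells still reading higher. I could report a relative increase consistent with raised tension, though lipid composition also matters and live calibrations won't give absolute values. To support it, I'll give every group 4% for 15 minutes and the same delay before imaging. I'll add cells allowed ten minutes' recovery, which should approach baseline, and cells fixed while swollen in half-strength PBS, which should exceed their full-strength controls.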